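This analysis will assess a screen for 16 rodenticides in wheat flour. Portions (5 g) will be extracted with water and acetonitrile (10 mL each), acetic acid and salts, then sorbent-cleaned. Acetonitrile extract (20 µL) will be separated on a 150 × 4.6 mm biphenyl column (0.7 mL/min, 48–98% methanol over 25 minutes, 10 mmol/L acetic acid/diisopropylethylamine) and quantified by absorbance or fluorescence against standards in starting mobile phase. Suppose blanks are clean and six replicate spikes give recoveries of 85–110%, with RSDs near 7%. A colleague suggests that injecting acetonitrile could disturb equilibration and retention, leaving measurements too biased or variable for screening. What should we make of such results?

Let's start by drawing the injection plug next to the column. Acetonitrile is a stronger solvent than 48% methanol, so it can carry analytes forward before they settle onto the stationary phase. Our standards, in starting mobile phase, escape that effect, so the colleague has a reasonable mechanism.

Now we size it. A 150 × 4.6 mm column holds roughly 1.5 mL of liquid, making our 20 µL a little over 1% of that volume. At 0.7 mL/min, the plug enters in under two seconds, is diluted as it travels and leaves after about two minutes. It cannot appreciably upset equilibration over a 25-minute gradient. Most rodenticides in such a panel are hydrophobic enough to fall behind the plug quickly and elute much later. We might see some broadening or fronting of the earliest peaks, but serious distortion across the panel would probably need a much larger injection or a narrower column.

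Next we ask what distortion would do to the numbers. Modest broadening lowers peak height while preserving area. To spoil the screen, it would have to push peaks out of their identification windows, merge them or bury them in noise. Our spikes were injected in acetonitrile and measured against standards in mobile phase, so they have already experienced exactly this mismatch. Recoveries of 85–110% and RSDs near 7% include its effects along with those of extraction and cleanup. A large injection bias could hide only if an opposing error happened to cancel it, which is implausible across 16 compounds with clean blanks.

We should therefore accept the results as showing adequate recovery and repeatability for screening wheat flour at the levels spiked. Overlaying the earliest spike and standard peaks from the existing runs would show any small change in shape, but these results give us no reason to change the solvent or injection volume.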